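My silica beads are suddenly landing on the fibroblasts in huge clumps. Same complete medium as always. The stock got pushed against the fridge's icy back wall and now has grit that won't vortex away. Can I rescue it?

Probably not well enough for quantitative work. The stock has most likely frozen, which forces silica beads together between ice crystals and often aggregates them permanently. I'd order a replacement now, though one rescue attempt is reasonable:

- Sonicate an aliquot in a cool water bath for 15 to 20 minutes. If you have a probe, try one to two minutes of short, low-power pulses with cooling.
- Dilute it in clean water and compare its size by dynamic light scattering with the specification or an earlier reading. You want the original diameter and a polydispersity index below about 0.1 to 0.2. Microscopy will at least reveal large clumps.
- If only a little grit remains, let it settle and keep the supernatant. Remeasure the concentration by fluorescence or dry mass, because the label no longer applies.
- Check it again after an hour in complete medium at 37 °C before dosing cells.

If plenty of grit survives sonication, discard the stock. Repeat the experiments that had clumps either way, since aggregates settle faster and change both the delivered dose and uptake.

Store the new bottle as the supplier directs, usually at 2 to 8 °C, in a box near the front of the fridge. Check anything else that sat against that wall, too.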